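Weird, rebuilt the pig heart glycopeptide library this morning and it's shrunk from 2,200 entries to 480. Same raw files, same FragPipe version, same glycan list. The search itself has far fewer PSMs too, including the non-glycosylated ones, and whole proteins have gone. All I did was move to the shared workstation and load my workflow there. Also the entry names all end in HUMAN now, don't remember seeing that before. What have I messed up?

You've almost certainly searched against a human FASTA. The HUMAN suffix comes from UniProt entry names, and pig entries end in PIG. The shared workstation probably kept someone else's database selection when you loaded your workflow. Essentially only peptides identical between the two species still match, which explains the loss of ordinary PSMs and whole proteins too.

1. Confirm it by comparing the database_name line in fragger.params from the old and new output folders.
2. Copy over the exact pig FASTA you used originally and select it in the Database tab after loading the workflow. Check that it shows about 50% decoys, and don't add them twice.
3. If that file is gone, download the Sus scrofa reference proteome with decoys and contaminants. Include unreviewed entries, because reviewed pig coverage is sparse. A newer release may shift the counts slightly.
4. Rerun the search, validation and library build into a fresh folder, and redo any analysis that used this morning's library.

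You should be back at about 2,200 entries, with a few HUMAN names remaining for contaminants such as keratins. If you're still short, compare the two saved fragpipe.workflow files for other changed settings. Keep the FASTA alongside the workflow in your project folder, since the workflow doesn't carry the database with it.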